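A hasty reader of TEX14 staining would conclude that germ cells in the fetal mouse ovary become more connected with age. In fact, this protein builds up on bridges that already exist, so the stain skips many early ones. An earlier marker, RacGAP, reveals the bridges that were there all along.

A fluorescent DNA assay misleads similarly when it reports a phage T4 stock as dilute. Sugars attached to the bases probably hinder the dye, and absorbance gives a considerably higher value. In both cases, a method suited to the familiar form is mistaken for a measure of all forms.

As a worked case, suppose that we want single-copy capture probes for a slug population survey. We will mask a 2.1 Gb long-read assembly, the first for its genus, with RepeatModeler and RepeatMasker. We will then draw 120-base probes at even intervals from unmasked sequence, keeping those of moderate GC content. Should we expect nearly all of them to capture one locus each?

The design treats everything that one detector passes over as truly negative, although unrecognised forms end up in that same pile. Interspersed repeats resemble the mature bridges and ordinary DNA, while long satellites resemble the young bridges and sugar-bearing DNA. The likeness is logical only, since here the gap lies between library discovery and a tandem search built for short units. Single-copy space is likely to be overstated, and probes falling in arrays would waste reads on many loci.

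These two programs can miss most of a slug's tandem repeats. No fixed correction will do, because the amount varies and probe design needs positions. Hardmask interspersed repeats in a working copy, run Tandem Repeats Finder, and merge its overlapping hits as zero-based BED intervals. Use their union with RepeatMasker's intervals to calculate repeat content and softmask the original, then choose probes outside it. Any class percentages in the survey report should be labelled as pipeline-dependent, even if another pipeline confirms the interspersed total.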